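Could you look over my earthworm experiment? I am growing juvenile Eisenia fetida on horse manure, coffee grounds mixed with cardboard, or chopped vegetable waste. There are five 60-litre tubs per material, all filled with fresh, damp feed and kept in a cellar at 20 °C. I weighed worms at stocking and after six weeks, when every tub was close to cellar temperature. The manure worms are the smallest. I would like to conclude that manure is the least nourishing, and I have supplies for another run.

Hold that conclusion until you know how warm the tubs became. That much fresh material can start composting, overheat and cool again well before week six. Each feed has its own schedule, which your closing measurement cannot recover.

In the new run, the priority is a probe in the centre of every tub, read at least daily from filling. Check pH and edge temperature too, and note where the worms congregate, because they may escape a hot centre. Weigh samples regularly and count survivors. Express growth as 100 × ln(later weight / earlier weight) / days between weighings, in percent per day.

Plot growth alongside temperature and pH, looking for slowdowns during or after a peak. Test whether the temperature curves differ through a feed-by-time interaction, with tubs as the repeatedly measured units. Do not borrow heat limits from insect rearing.

If the curves stay together, heat is an unlikely explanation. If they separate, report the combined effect of each material and the conditions it produced. Then compare cooled and uncooled tubs of every feed at equal ration, moisture and stocking density, confirming that the cooled curves match. A narrower weight gap with cooling points to heat.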